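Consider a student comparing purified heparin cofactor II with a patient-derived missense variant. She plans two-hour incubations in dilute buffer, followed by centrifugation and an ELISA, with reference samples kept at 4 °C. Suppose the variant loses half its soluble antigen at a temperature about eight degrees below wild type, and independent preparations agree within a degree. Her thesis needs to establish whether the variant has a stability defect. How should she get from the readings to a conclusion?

Heating makes some protein aggregate, and spinning removes the aggregates that sediment. Let A(T) be the antigen left after incubation at temperature T. Dividing by the matched cold sample cancels the starting amount:

S(T) = A(T) / A(4 °C).

Define T50 as the temperature where S = 0.5. Aggregation depends on the medium, m, so the comparison is:

D(m) = T50(wild type, m) − T50(variant, m).

It follows that D = 0 in buffer does not require D = 0 elsewhere. Yeast-expressed Arg378Cys C1-inhibitor, for instance, has no gap in buffer but has one in 30% Ficoll. A buffer match for a similar, clinically suspect serpin would therefore justify heating both proteins with and without Ficoll.

Here, however, D in buffer is about eight degrees, far beyond the variation between preparations. Showing that a defect exists takes only one medium in which D is clearly positive, and she has it. A Ficoll series would double the work without changing that answer. She should use the buffer data and conclude that the variant is less heat-stable under those conditions.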